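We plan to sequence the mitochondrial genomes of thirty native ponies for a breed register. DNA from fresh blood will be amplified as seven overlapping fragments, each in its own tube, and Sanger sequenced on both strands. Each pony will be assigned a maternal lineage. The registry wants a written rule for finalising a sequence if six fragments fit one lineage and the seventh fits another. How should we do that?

Most people would ask about DNA damage, but fresh blood makes that unlikely.

I would look at the way one animal's record is joined together from separately handled pieces. Whenever that is done, pieces can be exchanged between samples, and one slip can move several together. Agreement among most of them suggests a common source without telling you whose it is. Repeating the exception tests only the exception.

Your six concordant tubes could therefore all belong to another pony. The seventh would repeat perfectly, you would accept its variants as peculiarities of that animal, and the register would record the wrong maternal line. This can happen in human mtDNA work, although the odd fragment is usually the intruder. I would suspect the same risk in ponies, and fresh amplification should show which case you have.

Write the rule on the basis that the dissenting fragment may be the only correct one, so reproducing it cannot validate the genome. Return to the pony's original extract, because stored PCR products would preserve an exchange. Amplify and sequence the whole seventh fragment with its overlaps, and also at least one of the other six, reading sites that separate the two lineages. With plenty of DNA, check all six. Classify each new product independently. If the seventh changes to match a freshly confirmed majority, replace it entirely. If it holds and the majority changes, resequence that pony's whole genome.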